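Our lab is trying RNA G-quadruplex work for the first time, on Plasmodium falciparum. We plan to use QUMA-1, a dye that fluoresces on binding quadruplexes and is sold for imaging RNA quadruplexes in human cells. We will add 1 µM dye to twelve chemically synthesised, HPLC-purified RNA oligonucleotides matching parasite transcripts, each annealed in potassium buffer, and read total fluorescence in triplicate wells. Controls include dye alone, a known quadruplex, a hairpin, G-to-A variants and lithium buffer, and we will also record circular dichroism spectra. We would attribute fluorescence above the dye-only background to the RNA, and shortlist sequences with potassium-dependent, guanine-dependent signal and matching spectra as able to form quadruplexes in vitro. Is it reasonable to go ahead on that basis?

My first question is whether a dye sold for human cells has any reason to behave differently with Plasmodium sequences. Inside a parasite, I would wonder about uptake, haemozoin and binding to other nucleic acids. But your wells contain only buffer, dye and purified synthetic RNA. The dye responds to a fold, and there is no parasite material present to contribute a signal, so attributing the increase over background to the RNA is sound.

Could that increase come from RNA that isn't a quadruplex? Parasite transcripts are rich in A and U, and flanking sequence might form stems or bind some dye. The hairpin gives you a measure of that, and each G-to-A variant tests it in nearly the same sequence. Those substitutions could also disrupt an ordinary stem, but such a stem should fold about equally well in lithium and potassium. An impostor would have to pass both comparisons and give the right spectrum, which seems unlikely.

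The dye might also encourage the folding it reports. That would matter if you were estimating how much RNA is folded in a cell. You are asking only whether a sequence is able to fold, and circular dichroism of the RNA itself gives independent evidence. Its positive band near 260 nm can resemble that of an ordinary RNA helix, but you are reading it together with the cation and guanine dependence, so that ambiguity is covered.

What about several strands assembling into one quadruplex? It could happen, yet that is still quadruplex formation in vitro, so your stated conclusion survives. Likewise, a very stable quadruplex might persist in lithium, or a genuine one might light the dye poorly. Either could cost you a candidate, but neither would put a false one on the shortlist, and you are not claiming that the rejected sequences cannot fold.

None of these possibilities undermines the claim you intend to make, and I am confident that the controls are sufficient for it. Yes, go ahead with the experiment as you have designed it.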